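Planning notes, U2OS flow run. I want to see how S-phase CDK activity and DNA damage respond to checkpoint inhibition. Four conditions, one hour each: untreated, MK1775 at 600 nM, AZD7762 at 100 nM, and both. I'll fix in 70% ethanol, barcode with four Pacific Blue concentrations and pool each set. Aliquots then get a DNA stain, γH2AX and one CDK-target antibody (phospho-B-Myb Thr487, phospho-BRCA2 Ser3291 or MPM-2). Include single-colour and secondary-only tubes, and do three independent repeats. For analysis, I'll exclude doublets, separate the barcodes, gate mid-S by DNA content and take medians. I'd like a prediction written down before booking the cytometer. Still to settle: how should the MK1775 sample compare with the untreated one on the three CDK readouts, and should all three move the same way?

Prediction: MK1775 should raise the mid-S median above untreated for all three readouts, phospho-B-Myb, phospho-BRCA2 and MPM-2, although the fold changes need not match.

Wee1 maintains inhibitory Tyr15 phosphorylation on CDK1 and CDK2 during S phase. At 600 nM, MK1775 should release that restraint, and substrate phosphorylation can respond well within an hour. That is too short for much cell-cycle redistribution, and mid-S gating excludes ordinary mitotic cells with their very bright MPM-2 staining.

Could the antibodies be reporting background or other kinases? Constant nonspecific binding would shrink the fold increase without reversing it. To lose the response, most of a signal would have to be CDK-independent, which is unlikely for two established CDK sites and an antibody recognising many CDK-generated phosphoepitopes. Agreement among three different antibodies would be hard to explain that way, and pooling the barcoded samples gives treated and untreated cells identical staining.

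Book the cytometer. Normalise each median to the untreated sample in its own pool, and expect ratios above 1 for all three.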